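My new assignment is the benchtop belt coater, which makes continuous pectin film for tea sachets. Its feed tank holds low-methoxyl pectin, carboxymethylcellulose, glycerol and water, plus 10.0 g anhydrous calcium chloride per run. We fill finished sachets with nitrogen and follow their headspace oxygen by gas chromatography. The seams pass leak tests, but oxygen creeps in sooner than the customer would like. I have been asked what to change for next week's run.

Most people would tip extra calcium chloride into the tank. I doubt that is my best move, since high doses can crack the film and this salt drives the feed toward pH 3.5. With pectin's pKa also around 3.5, only half its acid groups would be in the form calcium links together.

I would rather keep the calcium and change its partner. My 10.0 g of chloride converts to 16.8 g anhydrous calcium propionate, or 15.9 g calcium acetate monohydrate if that is all we stock. Both are mildly basic, so I expect pH 4.4–4.8 and about nine groups in ten ionized. That should slow oxygen entry, although extra crosslinking is only the likely explanation.

I will dissolve the salt first, feed it gradually into the hot, well-stirred tank, and read the pH of a cooled sample. The feed could be twice as viscous, so I must watch how it spreads.

Experience elsewhere is uneven, and our glycerol may alter the gain. I will make repeat runs with each salt, store the sachets at the customer's humidity, convert oxygen uptake to permeance, and multiply by wall thickness before choosing.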